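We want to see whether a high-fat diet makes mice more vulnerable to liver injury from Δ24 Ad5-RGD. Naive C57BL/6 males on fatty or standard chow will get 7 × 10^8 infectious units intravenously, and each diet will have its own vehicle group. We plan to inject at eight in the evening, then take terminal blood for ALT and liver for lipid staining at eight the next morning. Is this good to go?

Most readers will object that fatty diets can raise ALT on their own, but your diet-matched vehicle groups account for that.

What catches my eye is that the experiment stops after one stage of a treatment that acts in stages. If a quick process and a slow one can each cause harm, an early measurement reports on the quick one, and anything that worsens only the slow one will appear to do nothing.

Your morning bleed falls at 12 hours. Enzyme rises then track the death of Kupffer cells, the liver's macrophages, and are probably due to incoming capsids. Injury linked to viral gene expression appears at 48–72 hours, when your mice will already be gone. Some adenoviruses do raise transaminases by then in C57BL/6 mice, whose Kupffer cells also take up less virus than those of BALB/c. You might therefore find little injury and wrongly decide that diet is irrelevant. Labs get mixed results on the late phase, so whether your combination produces it needs testing.

Make the 12-hour sample a survival bleed and move the terminal one to 48–72 hours in all four groups, because neither can show by itself that the liver is spared. Run AST and LDH as well as ALT, and test the diet-by-virus interaction at each time. Late injury can be severe, so set humane endpoints first and monitor weight and condition throughout. Before committing the whole cohort, confirm your two times by piloting 6, 12, 24, 48 and 72 hours against vehicle on both diets.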